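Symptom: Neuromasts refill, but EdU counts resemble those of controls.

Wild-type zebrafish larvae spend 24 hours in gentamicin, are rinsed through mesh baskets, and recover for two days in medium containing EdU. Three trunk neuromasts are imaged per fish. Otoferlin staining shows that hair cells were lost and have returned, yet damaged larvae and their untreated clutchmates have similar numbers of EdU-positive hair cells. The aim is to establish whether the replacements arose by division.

Likely cause: The EdU arrived too late. Regeneration begins as hair cells start to die, and its proliferative peak, about 12 to 21 hours after acute injury, would lie inside a day-long treatment. A precursor that has completed its last S phase by the rinse produces unlabeled hair cells. Extending the EdU incubation cannot mark them. Controls, meanwhile, gain labeled cells by ordinary growth, so a severalfold difference can vanish.

Remedy: Repeat the experiment with EdU present throughout the drug treatment.

1. Incubate larvae at 4 days post fertilization for 24 hours in medium containing both 200 µM gentamicin and 500 µM EdU. Keep clutchmates in 500 µM EdU alone for the same period.
2. Rinse out both compounds, and immediately fix a sample from each group to count the hair cells remaining.
3. Hold the rest in plain medium for 48 hours.
4. Fix them and stain for EdU, otoferlin and nuclei.
5. Work through confocal stacks of the same three neuromasts, scoring cells positive for both EdU and otoferlin. Record one mean per fish.
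6. Calculate regrowth as the final hair cell count minus that group's mean at washout.

Verification: Damaged fish should now carry clearly more labeled hair cells than controls. A background of around four per neuromast in controls is compatible with normal growth. If regrowth still comes without extra label, examine the timing again before claiming replacement without division.

Limits: Support for this failure is only qualitative, and the cause is inferred from known kinetics. It does not follow that division ends at the rinse. To check, or whenever the drug, dose or duration changes, compare EdU during exposure, after it and across both periods. Treatments lasting about an hour are unaffected, because their proliferative peak falls during recovery.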